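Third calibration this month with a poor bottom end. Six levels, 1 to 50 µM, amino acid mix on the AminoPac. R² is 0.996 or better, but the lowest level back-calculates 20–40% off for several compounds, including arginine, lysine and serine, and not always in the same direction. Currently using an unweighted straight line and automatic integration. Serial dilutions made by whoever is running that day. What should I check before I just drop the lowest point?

Check the weighting first. An unweighted fit is dominated by the top standards, so an intercept error of just 0.3 µM becomes 30% at your lowest level while R² still looks excellent. Refit all three calibrations with 1/x and 1/x² weighting, without forcing zero, and compare the back-calculated errors. Use the simplest model that works across all three runs.

If errors remain, I would check these in order:

- Dilution technique could explain the changing direction. Prepare each level independently from a stock or one intermediate, using calibrated pipettes and transfers of at least 50 µL. Freeze single-use aliquots so everyone runs the same standards.
- Automatic integration may be placing small-peak baselines inconsistently, especially for arginine near the void and lysine soon after it. Overlay the 1 µM traces and set fixed integration events.
- The top end may be curving, since amperometric response can flatten at these concentrations, particularly for arginine. If area divided by concentration falls as concentration rises, stop at 10 to 25 µM and dilute samples, or validate a quadratic fit.
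- Contamination or carryover can raise the low point, and serine is a classic contaminant from skin. Use gloves, fresh water and polypropylene vials, since unwashed glass can add a peak at arginine's position that grows on standing. Inject a blank before the curve and after the top standard.

The quickest bench test is to inject one 1 µM preparation six times, followed by three independent preparations. Scatter from the same vial points to integration or detector noise, while extra scatter between preparations points to handling. If areas drift steadily, allow more equilibration and check the gold and reference electrodes. Divide the errors by compound too: all moving together within a run suggests dilution.

I would keep the 1 µM level if independent checks fall within 20% of nominal with an RSD of 20% or less. If they still fail, raise the quantitation limit to the next passing level for those compounds only, and document the change.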